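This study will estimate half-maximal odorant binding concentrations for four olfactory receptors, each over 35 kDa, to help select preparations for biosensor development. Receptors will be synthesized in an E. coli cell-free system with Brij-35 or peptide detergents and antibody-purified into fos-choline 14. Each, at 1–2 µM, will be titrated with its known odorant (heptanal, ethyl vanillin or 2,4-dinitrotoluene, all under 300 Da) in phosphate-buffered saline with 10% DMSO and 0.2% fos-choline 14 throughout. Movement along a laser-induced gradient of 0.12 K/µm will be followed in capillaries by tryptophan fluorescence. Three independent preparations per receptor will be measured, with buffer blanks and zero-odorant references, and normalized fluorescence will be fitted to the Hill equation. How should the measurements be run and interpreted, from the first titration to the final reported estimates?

The odorants add less than 1% to the receptor's mass, but thermophoresis also responds to hydration, charge and conformation, so I can reasonably expect a signal.

Could odorant change that signal without a folded receptor? Micromolar additions are negligible beside 1.4 M DMSO, provided the solvent is matched. The detergent supplies roughly 50 µM micelles, so low micromolar odorant barely loads them. Effects could emerge at hundreds of micromolar, but I would expect drift rather than an early plateau.

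Ethyl vanillin and dinitrotoluene absorb ultraviolet light, but at 100 µM across a capillary I estimate losses of only several percent, which normalization largely cancels. Ligand depletion matters more if binding is tight: 1–2 µM active receptor puts a floor of about 0.5–1 µM under the midpoint.

I would proceed as planned, starting with about sixteen twofold dilutions from roughly 200 µM, freshly prepared at constant protein, DMSO and detergent. I would equilibrate, seal the capillaries, inspect initial fluorescence and traces for adsorption or aggregation, and keep laser power and analysis windows fixed. A denatured-receptor titration is a cheap confirmation that I would expect to be flat. I would fit each preparation separately, requiring both plateaus, and repeat any midpoint near the protein concentration with less receptor and a quadratic binding fit. Finally, I would report the mean and spread as apparent half-maximal concentrations in this buffer, without reading Hill slopes as cooperativity. Those estimates should be suitable for choosing among preparations tested with the same odorant.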